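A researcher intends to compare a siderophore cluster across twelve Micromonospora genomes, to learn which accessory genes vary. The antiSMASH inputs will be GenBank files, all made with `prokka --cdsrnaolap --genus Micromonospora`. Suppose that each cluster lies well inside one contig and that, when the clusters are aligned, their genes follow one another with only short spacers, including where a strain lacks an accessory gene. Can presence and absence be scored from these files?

The detail that matters is `--cdsrnaolap`, used for all twelve genomes. Its importance follows from how a stretch of DNA becomes an entry in the table.

First, Prokka predicts RNA genes and has Prodigal propose coding sequences. Second, under default settings, it rejects any coding sequence that overlaps a predicted RNA, regardless of strand. Third, antiSMASH takes the surviving genes as given. The genes displayed are therefore the genes predicted minus the genes rejected for overlap.

Whenever that last term includes a cluster gene, the table records a loss that never occurred. The DNA stays where it was, so the typical trace is a gap as long as a gene, holding only a tRNA. With default annotations, one would accordingly return to unannotated DNA for every strain and have antiSMASH call the genes.

Here the flag permits coding sequences and RNAs to overlap. The second step rejects nothing, and the subtracted term is zero in every genome. The layout of the clusters agrees. A gene overlooked for some other reason would still take up space, and short spacers leave no room for one. Nothing calls for fresh gene prediction.

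The ordinary procedure follows:

1. Run antiSMASH on each GenBank file with the same settings, keeping the Prokka locus tags.
2. Group the cluster proteins by similarity, and use gene order to separate related copies.
3. Enter each group as present or absent in each strain.
4. Confirm each absence by searching the assembly with tblastn, using a relative's protein, and note whether any convincing hit lies inside or outside the cluster.
5. Record the Prokka command in the methods, so that readers can see how the genes were called.

The researcher should score the twelve clusters from the existing files.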